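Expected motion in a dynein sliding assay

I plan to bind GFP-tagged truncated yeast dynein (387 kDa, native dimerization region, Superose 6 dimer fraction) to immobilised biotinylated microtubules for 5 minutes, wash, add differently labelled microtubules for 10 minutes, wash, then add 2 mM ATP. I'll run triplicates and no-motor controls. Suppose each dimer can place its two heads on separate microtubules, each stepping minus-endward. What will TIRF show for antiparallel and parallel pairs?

I'll start with the geometry. One head walks towards the minus end of the immobilised microtubule, carrying the dimer along. The other walks towards the minus end of the free microtubule, pushing that microtubule plus end first. In an antiparallel pair these movements add, whereas in a parallel pair they cancel.

I wonder whether loading without ATP would leave both heads bound to the first microtubule. Many dimers probably will bind that way, but an overlap several micrometres long can hold many motors, and only some need a free head to capture the second microtubule. That should affect the number of pairs more than their behaviour.

I also have to consider aggregates, which could bridge microtubules and would be missed by the no-motor control. They would need to survive gel filtration or form afterwards in sufficient numbers to supply most bridges. With a Superose 6 dimer fraction used dilute, and dimers assumed capable of bridging, that seems unlikely. Even then, oligomers walking on both microtubules would give much the same polarity rule.

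So I expect ATP to make antiparallel pairs slide apart, with the free microtubule moving plus end first towards the immobilised one's minus end. The speed should be roughly tens of nanometres per second, with an ideal limit of twice the stepping speed on each microtubule. Parallel pairs should show little sustained sliding, perhaps with small back-and-forth movements, while GFP-dynein travels towards their minus ends. No-motor controls should show few captured microtubules and no directed sliding.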